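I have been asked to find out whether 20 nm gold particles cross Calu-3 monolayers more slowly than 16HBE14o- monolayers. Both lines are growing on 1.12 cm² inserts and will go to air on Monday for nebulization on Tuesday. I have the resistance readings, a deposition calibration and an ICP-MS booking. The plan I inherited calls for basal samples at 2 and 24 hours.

What will the gold actually land in? By Tuesday each line will have made its own liquid layer, and one could be several times deeper. My equal doses would then have different concentrations and different distances to travel, and resistance readings would not warn me.

So I need about ten spares per line. At exposure time I will pipette off their surface liquid without rinsing. Depth in µm is 10 × µL / cm², so on my inserts each microlitre means about 9 µm. Below roughly 10 µm, I can only give an upper bound unless I use the confocal. After adding the nebulized depth, I can estimate concentration in µg/mL as 10 × dose (ng/cm²) / total depth (µm).

Basal samples alone won't show where the gold is waiting. At both times I will also collect two apical rinses and, separately, the cells. If the wetter line holds gold on top and later catches up, I will suspect the liquid. That mechanism is unproven, so I would equalize depths, recheck resistance and see whether the lag survives.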